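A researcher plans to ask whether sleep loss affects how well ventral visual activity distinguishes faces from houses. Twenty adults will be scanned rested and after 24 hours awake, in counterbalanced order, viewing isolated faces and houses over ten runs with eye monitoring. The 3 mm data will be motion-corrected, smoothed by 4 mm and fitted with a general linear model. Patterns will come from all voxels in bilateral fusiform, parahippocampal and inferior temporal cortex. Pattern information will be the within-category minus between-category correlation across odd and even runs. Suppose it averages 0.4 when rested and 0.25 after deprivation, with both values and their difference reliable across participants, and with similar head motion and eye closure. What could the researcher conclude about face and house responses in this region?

Split-half pattern correlation was developed for much this kind of material: ventral temporal responses to pictured categories, including faces and houses. It relies on a spatial response profile that differs between categories and repeats across independent runs. Your data should have both properties. Face and house preferences are organised over many millimetres, so 3 mm voxels and 4 mm smoothing will preserve them.

One concern is that your region includes the strongly face-preferring fusiform and house-preferring parahippocampal patches. Their opposing amplitudes could supply much or even all of the score, without any fine or widely distributed code. That is quite plausible, but those amplitude differences are themselves activity that distinguishes faces from houses. It would undermine a claim about information outside the patches, which would require excluding them using independent data, but it leaves your question intact.

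The measure also depends on signal relative to noise. Correlation ignores a uniform scaling of the whole pattern, but if responses shrink while noise stays constant, the halves agree less well. As a rough illustration, if the score behaved as signal variance divided by total variance, a 30% fall in amplitude would take 0.4 to about 0.25 with no change in tuning. That is a realistic size, so it limits the mechanism you can claim. Similar motion and eye closure make two obvious artefacts unlikely, although attention and physiological noise could still differ.

You could conclude that activity in this region distinguishes faces from houses in both states, and does so less reliably after 24 hours awake, as measured by fMRI. The result would not by itself show that neurons become less selective, or that the information is distributed beyond the preferring patches. Comparing response amplitudes and residual noise between sessions would help establish why the patterns became less distinguishable.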